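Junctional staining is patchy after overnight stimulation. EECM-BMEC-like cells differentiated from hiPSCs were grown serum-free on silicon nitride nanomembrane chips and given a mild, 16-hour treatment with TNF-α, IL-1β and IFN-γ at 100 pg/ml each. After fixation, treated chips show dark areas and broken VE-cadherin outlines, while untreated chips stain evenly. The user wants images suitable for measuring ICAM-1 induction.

Lower the dose, and verify coverage before fixing. Although 100 pg/ml sounds gentle beside customary ng/ml treatments, these monolayers can lose cells from 50 pg/ml, so the dark areas are probably real holes that restaining cannot repair. Repeat with 0, 1, 10, 25, 50 and 100 pg/ml each. View the full membrane live by phase contrast, then count nuclei alongside ICAM-1. Around 10 pg/ml usually suits activation, whereas 25 disrupts most barriers. Only one line underlies these values, so select from your own series.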